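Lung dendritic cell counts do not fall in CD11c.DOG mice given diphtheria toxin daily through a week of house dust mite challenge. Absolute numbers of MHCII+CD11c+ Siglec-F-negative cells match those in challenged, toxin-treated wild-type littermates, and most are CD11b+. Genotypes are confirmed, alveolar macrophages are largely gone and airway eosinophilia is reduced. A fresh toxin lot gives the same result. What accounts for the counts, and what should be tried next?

Your gate is probably filling with CD64+ inflammatory DCs. During repeated toxin dosing in inflamed lung, these can rise above control levels and fully conceal a real loss of conventional DCs, so neither total nor CD11b+ counts fall. Continual monocyte recruitment may supply them, though this is uncertain. The macrophage depletion shows that toxin is active in the lung, although rapid cDC2 replacement or incomplete killing remains possible.

I would try these in order:

1. Add CD64, CD26, Ly6C, XCR1, Mgl2 (CD301b) and CD172a, with CD88 if available. Count CD26-high CD64-negative cDC1s and cDC2s separately from CD26-low CD64+ inflammatory DCs. Inflammatory cDC2s can acquire CD64, but remain CD26-high and CD88-negative. Judge depletion on absolute numbers of XCR1+ cDC1s and Mgl2+ cDC2s. Losses there, offset by CD64+ gains, confirm masking.

2. Compare unchallenged and challenged mice of both genotypes about 12 and 24 hours after the last dose, including mediastinal nodes and spleen. An early fall followed by recovery indicates replenishment.

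3. If cDC1s and Mgl2+ cDC2s persist at both times, titrate upward from your dose, for example 8 versus 16 ng/g, while monitoring weight. Neutralising antibodies are unlikely to matter within a week.

4. If monocyte-derived cells dominate, test their contribution with CCR2 blockade or deficiency. For selective conventional DC depletion, use Zbtb46-DTR bone marrow chimeras.

The reduced eosinophilia fits effective depletion, but hold off attributing it to DCs until you have the subset counts, since macrophage loss also alters the response.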